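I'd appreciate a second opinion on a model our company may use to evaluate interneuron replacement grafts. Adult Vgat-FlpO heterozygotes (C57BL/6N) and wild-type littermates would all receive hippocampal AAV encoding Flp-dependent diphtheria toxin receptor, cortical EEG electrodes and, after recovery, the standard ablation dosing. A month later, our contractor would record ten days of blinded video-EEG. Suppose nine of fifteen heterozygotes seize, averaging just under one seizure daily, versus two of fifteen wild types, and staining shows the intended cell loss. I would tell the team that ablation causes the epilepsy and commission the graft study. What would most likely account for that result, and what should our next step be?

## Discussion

Nine of fifteen against two of fifteen is probably a real difference, and blinding makes biased scoring unlikely. Both groups receive virus, electrodes and toxin, so those alone should not produce the gap. Surgical injury or slight Flp-independent receptor expression might explain the two wild types. Staining confirms that the cells died, but it cannot tell me whether the animals would have seized anyway.

What else separates the groups? Every ablated mouse carries the FlpO allele and no control does. That allele is an insertion in the gene for the vesicular GABA transporter. Even insertions designed to preserve a gene can lower its expression, and here that would weaken inhibition throughout the brain from development onward. One normal copy is not enough to reassure me, and occasional brief seizures could easily pass unnoticed in a colony without EEG. There is no recording before toxin in this design, and cortical electrodes cannot establish that the seizures start in the hippocampus.

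Losing hippocampal interneurons can certainly provoke seizures, so ablation remains credible. Yet circuits may compensate for a focal loss within a month, whereas an inherited transporter deficit would persist. Seizures in two wild types also suggest a susceptible background or a provoking procedure, which that deficit could amplify. If so, local grafts would be tested against an epilepsy that the missing cells did not cause.

I lean toward the driver allele itself accounting for much of the excess, though I am far surer of the confound than of its size. I would hold the graft study and first randomize heterozygotes to receptor virus or control virus, with identical surgery and toxin, recording EEG before dosing and again a month later. I would commission the grafts only if ablation clearly adds seizures beyond those in unablated heterozygotes.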